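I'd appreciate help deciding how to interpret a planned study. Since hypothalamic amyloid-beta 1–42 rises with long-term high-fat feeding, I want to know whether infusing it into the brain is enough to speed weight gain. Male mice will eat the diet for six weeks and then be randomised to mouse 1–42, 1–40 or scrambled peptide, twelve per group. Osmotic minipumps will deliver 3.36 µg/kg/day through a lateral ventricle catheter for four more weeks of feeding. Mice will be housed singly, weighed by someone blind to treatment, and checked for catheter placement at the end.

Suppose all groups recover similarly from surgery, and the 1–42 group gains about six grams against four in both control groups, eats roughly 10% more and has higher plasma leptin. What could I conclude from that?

Surgery, diet, housing and nominal dose are shared, so I'm looking for what else differs between these infusions. The obvious candidate is how the peptides behave during four weeks in a warm pump. Amyloid-beta 1–42 aggregates and sticks to surfaces more readily than 1–40 or scrambled peptide, although the mouse sequence is less aggregation-prone than the human one. Those losses wouldn't cancel, but they would chiefly reduce delivery of 1–42, which wouldn't create extra weight gain. If oligomers are responsible, that is still an effect of infusing 1–42, with the active form unidentified.

Could the controls instead be holding weight down, perhaps through contaminants in their peptide lots? Two different preparations would each have to suppress gain by about two grams. At roughly 0.1 µg of peptide per mouse daily, contaminant doses should be tiny. Recovery was similar, and four grams in four weeks is reasonable on this diet, so I find that unlikely. Endotoxin in the 1–42 lot would tend to reduce feeding, the opposite of the result.

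The numbers also fit together. Roughly, 10% extra on 12 kcal a day supplies 34 kcal over four weeks, enough to cover the 18 kcal or so stored in two grams of fat. Higher leptin is what I'd expect with more fat, so it doesn't independently demonstrate leptin resistance.

I would conclude that ventricular infusion of mouse 1–42 is sufficient to accelerate weight gain in male mice already eating a high-fat diet, by about two grams or 50% over four weeks, and that 1–40 at the same nominal dose does not. Increased intake plausibly accounts for it, which pair-feeding could test. The result doesn't establish that the hypothalamus is the site of action, or that the natural rise in 1–42 is necessary for diet-induced obesity.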